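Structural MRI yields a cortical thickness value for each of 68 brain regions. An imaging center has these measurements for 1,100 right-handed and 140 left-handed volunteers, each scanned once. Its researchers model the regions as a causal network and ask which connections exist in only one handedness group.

A real edge is detected with a probability that grows with sample size, so even shared edges appear unequally often. Approximate that probability by f, the edge's frequency across refitted resamples, and define score = f(target group) − f(other group).

When right-handers are the target, downsampling them lowers the signal term, usually outweighing the bias removed. Therefore bootstrap both groups at full size.

When left-handers are the target, that downsampling affects only the subtracted term. Therefore bootstrap the left-handers and repeatedly draw 140 right-handers without replacement, which typically maintains or raises AUROC.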